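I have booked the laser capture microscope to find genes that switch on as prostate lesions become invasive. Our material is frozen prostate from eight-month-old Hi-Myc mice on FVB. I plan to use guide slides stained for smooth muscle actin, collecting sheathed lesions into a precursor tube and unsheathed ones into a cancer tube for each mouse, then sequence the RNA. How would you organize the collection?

Add a keratin 5 guide slide on either side of each capture section, and verify staining in benign glands. Otherwise your cancer tube will collect cribriform precursors, which commonly lose their sheath before their basal cells, blurring the expression differences you want. Put a focus in that tube only if it infiltrates and both guides show no basal cells. Give confined cribriform glands with residual basal cells their own tube. Collect the buds they send into stroma separately too, choosing by architecture, because these earliest invaders have less striking nuclei than the precursors.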